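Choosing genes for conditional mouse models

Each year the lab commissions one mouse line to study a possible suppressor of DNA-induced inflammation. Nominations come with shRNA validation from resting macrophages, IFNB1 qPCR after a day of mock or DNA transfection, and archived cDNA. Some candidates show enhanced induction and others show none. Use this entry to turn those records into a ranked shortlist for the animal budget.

1. Assay each target in the archived cDNA from all four groups before ranking. Stimulation can restore a silenced transcript even when control expression is steady, so ranking on IFNB1 alone could discard a true suppressor.
2. Tabulate the remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control), for mock and stimulated samples, where ΔCq is target Cq minus reference Cq. The stimulated value shows what knockdown survived to harvest.
3. Test the shRNA-by-stimulus interaction on ΔCq for the target and IFNB1 to distinguish changes from noise.
4. Leave a candidate unranked if it has no phenotype and R approaches 1. Retest it in knockout cells or with an acute inhibitor, because another hairpin might fail the same way.
5. Demote a negative candidate when its protein stays depleted and the response is unsaturated. Check this directly, since evidence for rebound is scant and does not establish protein recovery.
6. Give top rank to genes whose knockout raises induction and whose overexpression lowers it, as agreement in both directions best justifies a mouse.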